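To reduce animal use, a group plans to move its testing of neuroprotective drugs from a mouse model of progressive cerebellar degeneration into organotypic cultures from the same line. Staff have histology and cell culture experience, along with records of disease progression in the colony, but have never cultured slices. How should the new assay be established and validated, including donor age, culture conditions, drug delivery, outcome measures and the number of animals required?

Begin by showing that mutant slices develop the disease phenotype while they can still be kept healthy. Check the colony records first for when neurons are lost. Slices come from neonates and may degenerate no faster than the animal, so a short assay can leave nothing for a drug to prevent. Good cerebellar cultures can survive about 24 weeks, though poor ones die midway. If that is impractical or too short, the assay may need an earlier marker, such as dendritic atrophy or abnormal firing.

Learn the dissection in an experienced lab, then practice on surplus wild-type pups until three consecutive preparations are healthy. These are reasonable starting conditions:

- Use P9 to P11 pups, genotyped beforehand. Purkinje cells survive poorly when cultured at roughly P2 to P7, and older tissue becomes increasingly difficult.
- Cut 300 to 350 µm parasagittal vermis slices in cold dissection buffer and place three or four on each 0.4 µm membrane insert, over 1 mL of medium.
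- Use 50% MEM, 25% balanced salt solution and 25% heat-inactivated horse serum, with glutamine and about 5 to 6 g/L glucose. Keep at 35°C in 5% CO2, feed three times weekly and reserve one serum lot.
- After a week of recovery, add drugs at each feed, with DMSO at or below 0.1%. Test three or four concentrations around achievable unbound brain levels, allowing for serum binding.
- Assuming Purkinje cells are affected, make blinded counts in matched lobules the primary outcome. Pair calbindin with a second marker, since sick cells can lose it, and add dendritic area and a toxicity measure.

For validation, compare mutants with wild-type littermates up to and beyond the age of neuron loss in the colony: weekly for four weeks if disease is rapid, or monthly if it is slow. Timing in culture may differ for your line, so let this pilot set the endpoint. Once untreated mutant slices show a clear deficit, test one treatment that worked in vivo and one that failed, if available.

Expect about six to eight usable slices per pup. Spread treatments across each pup's slices, in separate wells, and count the pup as the replicate. Pilot with about six pups per genotype from three litters, then calculate numbers from that variance. Budget roughly 40 to 60 pups for training and validation, plus a backup batch for long runs.

If no phenotype emerges, use slices for target engagement and toxicity. Either way, the best candidates will still need a small in vivo study of exposure and motor benefit.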